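Dear colleague,

A histone mutant library is meant to reveal what single amino acid changes do to yeast. Yet rebuild a mutation in fresh cells, and its drug sensitivity may vanish. The original stock may have acquired other mutations, although background or gene dosage could also explain it.

Bacillus workers face something similar with WB800N. Forgotten vector DNA in its chromosome lets matching plasmids recombine there, giving resistant colonies with no free plasmid. Either way, the strain's description may omit what decides the outcome.

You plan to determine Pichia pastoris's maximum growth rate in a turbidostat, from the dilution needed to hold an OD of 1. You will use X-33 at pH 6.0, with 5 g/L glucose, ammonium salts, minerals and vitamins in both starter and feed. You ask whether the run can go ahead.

Here again a standard strain is presumed intact, so its inherited faults would be recorded as findings. Your "wild type" is as incomplete a description as that Bacillus genotype. X-33 has a defective His4 (C557G) and grows slowly without histidine in batch culture. I suspect that your pumps would likewise report too low a maximum.

Before starting, add 40 mg/L histidine to starter, vessel and feed. Compare steady rates with none and with 80 mg/L, keeping a dose once doubling it gains nothing. That gives X-33's maximum. Because over 70 other mutations from GS115 remain, run Y-11430 (CBS7435) for the wild-type rate.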